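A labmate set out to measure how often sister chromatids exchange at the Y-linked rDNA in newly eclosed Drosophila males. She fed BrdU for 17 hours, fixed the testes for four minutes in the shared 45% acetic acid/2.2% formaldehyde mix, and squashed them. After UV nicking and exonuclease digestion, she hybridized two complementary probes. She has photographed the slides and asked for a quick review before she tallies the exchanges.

She should hold off on scoring. Four minutes in 45% acetic acid can harm DNA enough for probes to bind regardless of BrdU, so signal on the wrong sister could fake an exchange or obscure one.

She should repeat the preparation with 13% acetic acid/4% formaldehyde, keeping fixation at 4–5 minutes. Males given no BrdU should go through the whole procedure alongside and show essentially nothing. Because 13% is a practical choice with no proven optimum, she should reduce the acid further if that control lights up, provided the chromosomes still spread.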